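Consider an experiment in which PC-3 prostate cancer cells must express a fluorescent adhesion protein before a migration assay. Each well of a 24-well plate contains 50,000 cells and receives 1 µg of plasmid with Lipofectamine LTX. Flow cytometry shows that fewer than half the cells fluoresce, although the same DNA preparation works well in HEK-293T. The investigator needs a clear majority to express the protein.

The natural diagnosis is poor delivery, but PC-3 cells take up plasmid readily. Unlike HEK-293T, they also respond strongly to foreign DNA, and this defense probably restricts expression. A tenth of the usual dose can therefore turn a positive minority into a majority.

Prepare triplicate wells with 1, 0.5, 0.25, 0.1 and 0.05 µg of plasmid, using 2.75 µL of LTX throughout. Do not reduce the lipid to maintain the customary ratio. Omit carrier DNA, which may restore the very stimulus being removed. Record percent positive, brightness and viable count at 24 and 48 hours, and adopt the smallest dose on the plateau, which is likely to lie near 0.1 µg.

To follow the immune response, measure IFNL1 transcripts at each dose against a lipid-only control. They should decline with the DNA, although this does not establish cause, since the altered ratio may also improve the complexes. Support for the effect is narrow, so the series should be run with the actual adhesion construct.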